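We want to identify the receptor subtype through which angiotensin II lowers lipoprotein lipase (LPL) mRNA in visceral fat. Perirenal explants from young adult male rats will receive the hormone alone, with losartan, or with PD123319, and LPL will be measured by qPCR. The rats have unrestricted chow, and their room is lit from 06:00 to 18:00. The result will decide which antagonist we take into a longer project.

**Collection requirement.** Euthanasia will begin at 12:00, six hours after lights-on, or zeitgeber time 6 (ZT6). We can detect blockade only if there is suppression to block. Fat taken at lights-on can be unresponsive even from fed rats, which would make both antagonists look ineffective. The probable cause is a shortage of phospholipase C β4 (PLCβ4), which carries the inhibitory signal and is abundant from the middle of the light phase until lights-off. Fasting also depletes it, so chow and water will remain available until euthanasia, including during transport. Further rats will follow shortly after noon, with each time recorded.

**Procedure and analysis.**

1. We will dissect promptly, freeze a portion, and exclude other depots.
2. Each rat will supply explants for vehicle, 1 µM angiotensin II, each antagonist alone, and each antagonist with hormone. Preincubation will be constant and treatment will last 18 hours. This reference dose far exceeds circulating levels.
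3. We will calculate ΔCt as LPL Ct minus reference-gene Ct. Within each rat, ΔΔCt will be ΔCt with hormone minus ΔCt in the matching hormone-free condition, and fold change will be 2^(−ΔΔCt).
4. After confirming suppression by hormone alone, we will test whether each antagonist moves ΔΔCt toward zero, pairing by rat.
5. If suppression is absent, we will make no receptor assignment. We will review collection times and food access, measure PLCβ4 protein in the frozen portions, and test the downstream pathway with 10-100 nM phorbol myristate acetate, which bypasses PLCβ4.

**Preliminary check.** Evidence for this window is limited and does not establish an exact optimum. Before the main work, a pilot will compare ΔΔCt directly between ZT0 and ZT6, and its variability will set the number of rats.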